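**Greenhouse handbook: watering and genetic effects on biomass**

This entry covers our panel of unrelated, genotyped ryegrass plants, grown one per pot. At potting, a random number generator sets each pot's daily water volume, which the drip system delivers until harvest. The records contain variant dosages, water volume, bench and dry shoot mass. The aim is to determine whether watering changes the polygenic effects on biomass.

1. Check how the exposure was set, because this decides the model. A heritable exposure, such as leaf water content, can contain a genetic effect modified by biomass and so produce an interaction in the wrong direction. That calls for the exposure's polygenic score in the product and tests both ways. Our volumes are assigned randomly, so neither genotype nor growth affects them, and the standard analysis applies.
2. Standardize mass and water, and separate the plants 80:20, so that weights are learned and tested independently.
3. In the larger group, fit mass ~ aⱼGⱼ + water + bⱼ(Gⱼ×water) + covariates for every dosage Gⱼ. Include bench and ancestry to account for position and population structure.
4. In the smaller group, compute and standardize S_add = ΣaⱼGⱼ and S_int = ΣbⱼGⱼ, which pool many small effects.
5. Fit mass ~ S_add + water + S_int + S_int×water + covariates there. Use the recorded volume, since genotypes cannot predict a random setting.
6. Test the product with robust standard errors, because the spread in mass may change with watering.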